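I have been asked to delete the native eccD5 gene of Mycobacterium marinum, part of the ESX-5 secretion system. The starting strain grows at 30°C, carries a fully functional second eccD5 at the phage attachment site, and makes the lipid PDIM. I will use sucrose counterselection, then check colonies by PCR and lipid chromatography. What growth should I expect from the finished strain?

Deleting something normally essential gives me pause. When only cells with a compensating change can survive, those are the ones I will recover. For ESX-5 that means cells with a leaky outer membrane, and some of them look perfectly normal on a PDIM plate.

But this enrichment needs a period of growth without the gene's function. My cells never face one. The second copy works before, during and after the deletion, so a leaky cell has nothing to be rescued from and gains no special advantage.

I therefore expect growth like that of the starting strain. I'll pick a few colonies, confirm the deletion with primers specific to the native locus, and run the usual chromatography for the PDIM loss that can occur in any culture. Then I'll freeze the stocks.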